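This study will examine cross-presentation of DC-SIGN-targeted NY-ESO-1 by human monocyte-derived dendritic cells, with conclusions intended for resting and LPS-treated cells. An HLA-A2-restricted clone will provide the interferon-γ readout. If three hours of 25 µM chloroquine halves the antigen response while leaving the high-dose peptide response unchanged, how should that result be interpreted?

Normal peptide responses can coexist with chloroquine-induced HLA-A2 loss in these cells, although evidence is sparse and the functional consequence unknown. We will therefore compare HLA-A2 staining and viability with matched vehicle. Because LPS can make DC-SIGN-targeted presentation proteasome-dependent, each state will be tested separately, including with epoxomicin.

If all controls hold, we will infer impaired processing. If HLA-A2 declines, we will first try subsaturating peptide matched to the antigen response. A preserved response will favor processing, pending independent confirmation. If that response also declines, we will report chloroquine sensitivity only.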